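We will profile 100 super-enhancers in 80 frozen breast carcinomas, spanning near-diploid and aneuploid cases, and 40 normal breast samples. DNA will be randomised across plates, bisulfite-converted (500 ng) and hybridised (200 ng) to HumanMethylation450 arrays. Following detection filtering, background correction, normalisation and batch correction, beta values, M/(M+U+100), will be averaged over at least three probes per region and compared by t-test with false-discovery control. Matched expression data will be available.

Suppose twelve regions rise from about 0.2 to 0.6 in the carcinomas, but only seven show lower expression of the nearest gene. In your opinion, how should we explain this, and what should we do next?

With aneuploid tumours in the set, I first wonder whether copy number could create these gains. Beta is a ratio, so amplification or deletion largely scales M and U together. At a typical total intensity of several thousand, halving the signal changes beta by roughly 0.01 through the offset. Deep deletions can push readings towards background, but detection filtering removes the worst cases. Allele-specific changes could matter in individual tumours, but would hardly produce a mean rise of 0.4 at twelve regions.

Cell composition concerns me somewhat more, since normal breast contains abundant fat and stroma. An enhancer active in those cells could appear to gain methylation as epithelium replaces them. I would check individual regions against purified breast epithelial profiles, though this would not make the measurements wrong.

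Then I ask whether all twelve genes should have fallen, and I see no reason that they should. Enhancers often skip the nearest gene, other enhancers can compensate, and some genes are already barely expressed. A few probes also sample only a small part of a super-enhancer.

I would therefore report twelve hypermethylated regions, seven associated with lower nearest-gene expression, with wrong target assignment or redundancy the likeliest explanation for the other five. Next I would correlate methylation with expression of every gene in the surrounding chromatin domain across the 80 tumours, adjusting for subtype, purity and copy number, since dosage does affect expression. I would then test the best pairs, supported by contact and H3K27ac data, using CRISPR interference or targeted methylation.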